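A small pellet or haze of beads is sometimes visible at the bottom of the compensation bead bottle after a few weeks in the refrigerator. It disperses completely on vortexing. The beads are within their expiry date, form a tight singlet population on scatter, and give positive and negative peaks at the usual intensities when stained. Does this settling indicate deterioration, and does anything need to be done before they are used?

No, this is normal. The beads are denser than their storage buffer and settle on standing. Complete redispersal, a tight singlet population and the usual peak intensities show that they are working properly.

Just vortex the bottle well, typically for 10 to 30 seconds, immediately before dispensing so that each drop contains a similar number of beads. Do the same for the negative beads if they come separately, then stain as usual. Keep them refrigerated and avoid freezing.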